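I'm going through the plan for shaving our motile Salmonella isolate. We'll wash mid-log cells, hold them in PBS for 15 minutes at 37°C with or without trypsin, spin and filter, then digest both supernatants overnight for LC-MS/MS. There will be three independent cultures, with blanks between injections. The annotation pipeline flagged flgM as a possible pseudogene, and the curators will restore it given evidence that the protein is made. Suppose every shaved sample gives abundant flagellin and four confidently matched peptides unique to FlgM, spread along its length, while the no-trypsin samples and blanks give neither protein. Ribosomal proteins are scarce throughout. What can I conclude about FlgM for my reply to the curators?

Begin with what the curators need, which is evidence that the gene yields a protein. They are not asking where that protein sits. You would have four confident, unique peptides from a protein of only about a hundred residues, reproduced in three independent cultures.

Could the identification be false? One marginal match might be, but four recurring matches are very unlikely to arise by chance. Uniqueness argues against their coming from flagellin, and the clean blanks argue against carryover. A short fragment from a broken gene is also a poor explanation, because the peptides are spread along the protein.

The empty controls need a little more thought. FlgM is a cytoplasmic regulator that is exported through the flagellar apparatus, so you might expect some without shaving, particularly as both supernatants are digested overnight. However, washing removes what was previously secreted, and fifteen minutes in PBS may release too little to detect. Its absence there does not cancel its identification elsewhere.

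It is tempting to go further and call FlgM a surface protein, since it appears only with trypsin. But trypsin could instead promote its release by disturbing flagella, or produce peptides that survive handling better than the intact protein. Scarce ribosomal proteins argue against extensive lysis, yet cannot distinguish those routes. Fortunately, every route, including lysis, requires the cells to have made FlgM first, so none threatens your request.

I would tell the curators that FlgM is produced by this isolate under your growth conditions and ask them to restore the annotation, supplying the spectra, replicate results and controls. Make no claim about surface exposure or regulatory function. Before sending, map the peptides against the isolate's own gene and the feature that triggered the flag, so you can state exactly how much of the reading frame they support. Given those results, I would be very confident of expression, and no further experiment is needed.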